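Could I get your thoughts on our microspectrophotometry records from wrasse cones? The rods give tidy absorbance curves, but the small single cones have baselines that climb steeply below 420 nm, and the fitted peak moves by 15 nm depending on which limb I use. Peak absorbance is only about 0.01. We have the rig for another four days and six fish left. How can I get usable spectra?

The climbing baseline is most likely scattering, made worse by a beam that barely fits the outer segment. At an absorbance of 0.01, a slight tilt can easily move the fitted peak by 15 nm. I would spend the first half day and one fish on the optics and preparation.

Start by scanning one clear area against another. If that blank climbs or gets noisy below 420 nm, check lamp alignment, warm-up and short-wavelength output. If it is flat, concentrate on the cell. Keep the beam wholly inside the outer segment, around 1 by 2 µm if light allows, clear of the ellipsoid, whose cytochromes absorb near 415 nm. Polarize it across the long axis, check its focus in the violet, and take each reference immediately beside the cell.

Choose isolated outer segments lying flat, away from blood and melanin. Dark-adapt fish for at least two hours, dissect under infrared, and try about 10% dextran in the saline to reduce movement and some of the scatter. Seal the coverslip.

The best test is to scan, bleach for two or three minutes, and rescan without moving. Use light containing violet and near UV, since these cones may barely respond to a filtered white source. Stable scatter cancels in the difference spectrum, although photoproducts near 380 nm can distort a violet pigment's peak.

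Fit an A1 template to the long-wavelength limb, between roughly 80% and 30% of maximum, and compare it with the difference spectrum. Set acceptance criteria beforehand and aim to average 15 to 20 cells per class, inspecting individual fits so that you do not pool violet and blue cones. Save every raw scan.

Use four fish over the remaining days and keep one spare. Put one retina from each into RNAlater. If the spectra stay marginal, you can report an approximate peak with its uncertainty, supported by opsin expression.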